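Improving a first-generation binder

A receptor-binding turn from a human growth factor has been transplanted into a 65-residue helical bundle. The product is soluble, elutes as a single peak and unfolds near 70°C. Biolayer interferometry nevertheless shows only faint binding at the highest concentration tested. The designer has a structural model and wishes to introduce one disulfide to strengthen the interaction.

Candidates should be distributed over the whole bundle. Prepare one variant linking the far ends of the two helices that flank the turn, another linked near the graft junctions, and a third linking the motif to the remaining helix. Titrate each monomer alongside the parent, and rank by affinity and off-rate.

Confining the search to the turn overlooks the possibility that stable helices are misaligned. A remote, scaffold-only bond may realign them, improving affinity over tenfold and surpassing local bonds. Support for this is limited, so the titrations must decide each case.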